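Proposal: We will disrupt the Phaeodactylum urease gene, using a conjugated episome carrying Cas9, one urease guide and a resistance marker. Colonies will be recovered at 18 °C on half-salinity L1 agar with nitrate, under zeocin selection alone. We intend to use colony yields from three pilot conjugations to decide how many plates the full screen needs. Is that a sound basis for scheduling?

Review: This schedule rests on counts of newly modified cells under selection. Such counts can be needlessly low when a medium is assumed adequate from pathway logic, and the screen then gets oversized.

This species offers an example. Knockouts of adenine phosphoribosyltransferase (APT), selected on 10 µM 2-fluoroadenine, are recovered substantially better with 5 µg/ml adenine, despite its toxicity to wild-type cells. The reason is unknown, but the effect concerns APT-deficient cells facing that drug.

Your only guide targets urease, and your only drug is zeocin. The transformants keep APT, so adenine could simply harm them. Use the ordinary plates without it, genotype a sample from each pilot, and scale the screen from confirmed mutants per plate.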